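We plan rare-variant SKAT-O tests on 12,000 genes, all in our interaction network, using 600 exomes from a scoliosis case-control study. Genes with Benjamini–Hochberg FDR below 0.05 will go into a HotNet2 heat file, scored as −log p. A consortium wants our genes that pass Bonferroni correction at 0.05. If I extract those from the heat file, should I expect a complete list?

You are drawing from a pool already trimmed by a hard rule, and such rules shed weak true cases, much as requiring the scaffold marker gephyrin misses small inhibitory synapses. That matters when the rejects could belong in the answer. For module discovery they could, since HotNet2 won't revive cold genes, and that job calls for q < 0.5 with a floor of 20 genes.

But the consortium wants only p-values below 0.05/12,000. A gene's q-value never exceeds its p-value multiplied by the number of tests, so every such gene has q < 0.05. Your file may well omit causal genes, but none that qualifies for this request. Expect a complete list, and extract it as planned.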